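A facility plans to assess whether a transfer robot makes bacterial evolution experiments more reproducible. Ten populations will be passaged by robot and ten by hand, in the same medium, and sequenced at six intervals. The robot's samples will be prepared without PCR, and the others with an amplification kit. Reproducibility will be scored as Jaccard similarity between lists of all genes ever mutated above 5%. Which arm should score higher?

The arms differ in a way that could reach the score without touching the quality being judged. Wherever this happens, a group can be marked down for the wrong reason. In mice with spinal injuries, for example, a shortened stride is read as weakness, although it can probably also come from protecting a painful paw.

Here the score is overlap, and the intruding trait is the number of mutations detected only once. Amplification may add sporadic false calls to the manual arm. Two populations with nine persistent genes each, six of them shared, score 0.50. Just three private transient genes apiece reduce that to 0.33. The robot may therefore win, and be bought, without making evolution any more reproducible.

To find out, count the samples in which each mutation occurs within its population, and only then group by gene. Calculate the difference between arms with all mutations, and again with those found in two or more samples. Do this even after a frequency cutoff and chance correction, as neither tests persistence. Report both differences with the transient-only counts, and judge reproducibility from the persistent lists.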